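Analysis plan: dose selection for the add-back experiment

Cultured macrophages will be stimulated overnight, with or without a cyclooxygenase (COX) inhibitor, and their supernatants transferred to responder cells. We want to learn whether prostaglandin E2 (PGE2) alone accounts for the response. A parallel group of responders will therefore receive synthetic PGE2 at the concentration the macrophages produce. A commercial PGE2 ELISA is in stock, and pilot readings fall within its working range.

The dose will be set by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can overestimate PGE2 in these supernatants, probably because the antibody also binds PGD2, thromboxane or other COX products. Such lipids can dilute linearly, preserve spike recovery and disappear with the inhibitor, so those controls cannot validate the kit.

1. Cell-free supernatants will be snap-frozen immediately as paired aliquots, one for each assay.
2. Before extraction, each 1 mL LC-MS/MS aliquot will receive 2.5 ng of deuterated PGE2-d4 to correct for losses.
3. Lipids will be extracted with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Pooled organic layers will be dried and redissolved in 100 µL methanol.
4. Extracts will be separated on a C18 column, with negative-mode monitoring of m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Authentic standards must first show that PGE2 separates from PGD2, which shares its transition.
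5. Accepted peaks will have a signal-to-noise ratio of at least five and at least seven points across them.
6. PGE2/PGE2-d4 area ratios will be converted to nanograms against a concurrent standard curve and divided by the original sample volume. This sets the dose, with 1 ng/mL equal to 2.84 nM.
7. Medium blanks and known PGE2 spikes will verify the procedure.

Because evidence for the bias is limited and differs among laboratories, we will calculate the ELISA/LC-MS/MS ratio for every pair. Ratios near one will support using the kit for that cell type and treatment only.

If no facility can run the samples, we will report immunoreactive prostaglandins as a probable upper estimate of PGE2. We will then titrate downward in threefold steps over about a hundredfold range, without describing any dose as matched.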